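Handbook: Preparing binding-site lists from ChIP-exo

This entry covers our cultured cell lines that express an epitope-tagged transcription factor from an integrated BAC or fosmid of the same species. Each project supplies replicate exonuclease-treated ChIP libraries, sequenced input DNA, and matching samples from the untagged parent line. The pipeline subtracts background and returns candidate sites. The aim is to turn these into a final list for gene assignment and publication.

1. Establish the clone's full coordinates from its end sequences or the plateau in tagged versus parental input. Its reads map to this native interval, where extra copies can lift background over the threshold despite controls.
2. Tally the sites inside. Compare with N × L/G (total sites times clone length over mappable genome size). Also tally equal-length flanks, because real sites cluster.
3. Move every site in the interval to a holding list. This step matters most. Neither significance nor replication earns an exemption, since all tagged samples contain the clone.
4. Run motif discovery on the outside sites, so that doubtful calls cannot shape it.
5. Release a held site only on independent evidence, such as a strong motif at a well-defined summit. Scan random, equally wide windows in the interval too, because frequent matches prove little.
6. Confirm that no pile-up follows the clone's boundaries and that sites still held are motif-poor. The filter has had little testing and can remove true sites lacking motifs.
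7. Assign genes last, so that neighbors do not become targets by default. Publish the interval and both held and released sites.

Factors tagged at their endogenous locus do not need this procedure.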